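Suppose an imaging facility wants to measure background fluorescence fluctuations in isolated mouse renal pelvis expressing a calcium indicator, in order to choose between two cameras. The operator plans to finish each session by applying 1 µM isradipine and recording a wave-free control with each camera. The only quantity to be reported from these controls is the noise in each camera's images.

When would relying on one dihydropyridine mislead in this tissue?

It would mislead if the response were used to decide whether the waves need L-type channels. Isradipine at 1 µM removes detectable waves, but nicardipine at that concentration leaves their frequency and travel largely unchanged. A mechanistic study would need both over a range of concentrations, with TTA-A2 and vehicle, and would report any disagreement by drug.

Does that difficulty affect the camera test?

It does not, because the only reported quantity is image noise. The operator needs the waves to disappear, and isradipine achieves that within minutes. Nothing in the choice of camera depends on the channel involved, so additional blockers would contribute nothing.

How should the control be collected?

The operator should add the drug, verify that waves have ceased, and record the same field under matched illumination and exposure with both cameras. Occasional irregular contractions can continue, so frames with movement should be excluded before calculating noise. The facility should proceed with isradipine alone and label the recordings as isradipine-treated controls.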